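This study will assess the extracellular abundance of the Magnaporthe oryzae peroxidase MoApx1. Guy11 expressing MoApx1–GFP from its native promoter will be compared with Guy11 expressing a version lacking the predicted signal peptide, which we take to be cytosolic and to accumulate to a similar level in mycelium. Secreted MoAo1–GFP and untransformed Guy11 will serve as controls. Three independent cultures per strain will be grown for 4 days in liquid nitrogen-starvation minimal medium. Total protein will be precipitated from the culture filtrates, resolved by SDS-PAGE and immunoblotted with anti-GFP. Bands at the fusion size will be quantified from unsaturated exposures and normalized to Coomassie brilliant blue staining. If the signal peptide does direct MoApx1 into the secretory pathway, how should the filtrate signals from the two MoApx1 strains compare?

If the signal peptide directs secretion, full-length MoApx1–GFP should give a clear fusion-sized band in the filtrate, while the version lacking the peptide should give little or none. MoAo1–GFP should be detected, confirming recovery of secreted protein, and untransformed Guy11 should be blank at that size.

Four days of nitrogen starvation could cause some hyphae to lyse and release intracellular fusion protein. However, the deletion strain already measures this, because it holds a similar amount of tagged protein in its cytosol and shares the same background and culture conditions. Leakage would add signal to both filtrates and narrow the difference, so it would not produce a strong excess of the full-length protein. Erasing the contrast would take extensive lysis, which would be evident as a strong band from the deletion strain.

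The expected comparison therefore holds. A Coomassie-normalized signal that is much higher for full-length MoApx1–GFP across the three cultures will be read as signal peptide-dependent secretion, even if the deletion strain shows a faint band.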